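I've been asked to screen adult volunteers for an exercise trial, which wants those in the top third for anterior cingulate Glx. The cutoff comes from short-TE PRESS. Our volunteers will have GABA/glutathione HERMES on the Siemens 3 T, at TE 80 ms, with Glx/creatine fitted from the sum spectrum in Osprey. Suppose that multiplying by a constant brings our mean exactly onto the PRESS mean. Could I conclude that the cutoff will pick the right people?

I would be using agreement between averages to justify decisions about individuals. Multiplying everyone by the same number can always match two means, and it leaves each person in the same place in the queue. If the method has put them in the wrong order, they stay there.

Here the queue is set by sum-spectrum Glx. It feels dependable because every transient contributes and nothing is subtracted, yet in adults it can vary more between people than Glx from the GABA difference spectrum, and it can move with linewidth. Overlap with other signals is a possible reason, though untested. I might enrol people partly for their shim and turn away eligible ones. Switching to the difference spectrum wouldn't settle it, since neither estimate reliably ranks people as PRESS does.

So no, matching means would tell me nothing about selection. I'll ask for short-TE PRESS in the same voxel and decide eligibility on that. Because labs report mixed results, I'll also use the paired scans to calculate each HERMES measure's coefficient of variation, correlation with linewidth and consistency intraclass correlation with PRESS. I won't consider a substitute unless that last figure exceeds about 0.75.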